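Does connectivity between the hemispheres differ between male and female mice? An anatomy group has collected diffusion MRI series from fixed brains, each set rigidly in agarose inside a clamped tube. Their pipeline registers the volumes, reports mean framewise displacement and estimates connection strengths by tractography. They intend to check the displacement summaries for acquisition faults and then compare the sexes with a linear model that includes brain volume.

A displacement trace combines the subject's movement with instrumental effects. In living subjects, movement varies in burstiness, frequency and persistence, so equal means need not imply equal artifacts. This is why fMRI comparisons can need several principal components of motion features and a residual test.

For fixed, embedded brains, the subject's movement term is zero. Its burstiness and timing therefore cannot differ by sex, leaving no movement style to adjust for. Check registration and drift as usual, regress connection strength on sex and brain volume, and correct for multiple comparisons.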